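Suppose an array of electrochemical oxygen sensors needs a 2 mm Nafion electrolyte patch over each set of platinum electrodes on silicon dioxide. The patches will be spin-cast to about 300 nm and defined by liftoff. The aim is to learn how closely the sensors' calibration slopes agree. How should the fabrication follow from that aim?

Each sensor's current depends on its electrolyte patch, so torn or joined patches can distort its slope. Comparing slopes therefore requires clean liftoff. Film height alone would suggest 1–2 µm resist, yet about 15–20 µm helps Nafion lift off properly, an observation resting on experience without systematic testing. It follows that thick resist is the default, checked by confirming complete, separate patches before calibration. If it demands substantial development or costs necessary resolution, compare it with thinner resist on spare chips first. Otherwise, pattern the array in 15–20 µm of AZ 4620.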